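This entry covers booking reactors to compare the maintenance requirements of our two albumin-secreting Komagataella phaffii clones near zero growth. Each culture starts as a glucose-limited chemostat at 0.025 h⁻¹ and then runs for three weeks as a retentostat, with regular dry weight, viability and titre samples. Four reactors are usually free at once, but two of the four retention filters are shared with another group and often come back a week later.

1. Confirm steady state and switch every culture at about 280 hours, or seven volume changes. An extra week in chemostat can roughly double later maintenance and lower viability and yield, despite steady readings and few added generations.
2. Count inoculation back from each filter's return, so that no culture waits in chemostat mode.
3. Analyze overruns separately, because their history could pass for a clone difference.
4. Compare replicated runs at two durations before allowing longer holds, because the evidence is narrow and sets no threshold.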